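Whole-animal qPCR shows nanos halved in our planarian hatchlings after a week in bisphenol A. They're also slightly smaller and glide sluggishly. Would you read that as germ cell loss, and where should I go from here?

Not yet. Smaller, sluggish hatchlings suggest general toxicity with delayed development. Less nanos per cell or a shifting reference gene could also halve your reading.

Check your existing cDNA first against two more reference genes, and add piwi-1. If that falls too, suspect a broader effect on neoblasts.

Then repeat with your current dose and threefold and tenfold dilutions, in glass, with all groups unfed and solvent matched at 0.1% or less. Count nanos/piwi-1 double-positive cells by FISH in about ten worms per group across three dishes, including day-zero and size-matched controls. Tally nanos-only cells separately, since in newly hatched sexual S. mediterranea they're common near the future ovaries and probably somatic.

Counts below day zero indicate loss, counts appropriate for size suggest delay, and normal numbers of dimmer cells mean reduced expression. Fewer germ cells at a dose that spares growth and gliding would be your best evidence of selectivity.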